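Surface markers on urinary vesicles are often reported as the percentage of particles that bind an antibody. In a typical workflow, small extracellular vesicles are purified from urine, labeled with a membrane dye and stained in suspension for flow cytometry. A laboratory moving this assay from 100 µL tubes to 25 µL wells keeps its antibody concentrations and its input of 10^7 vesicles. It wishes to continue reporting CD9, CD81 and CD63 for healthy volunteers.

Each marker must be revalidated, because equal antibody concentration does not ensure equal labeling. Such a reduction can lower CD63 positivity roughly fourfold without disturbing CD9 or CD81, and twice the antibody may not compensate. Evidence is limited to melanoma vesicles, so urine requires its own check. Stain one pool at both volumes, using full and quarter vesicle inputs across 2.5–20 µg/mL, with isotypes at each dose. Adopt the small wells for a marker only at settings where enlarging the reaction, lowering the input and adding antibody all leave its percentage no higher.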